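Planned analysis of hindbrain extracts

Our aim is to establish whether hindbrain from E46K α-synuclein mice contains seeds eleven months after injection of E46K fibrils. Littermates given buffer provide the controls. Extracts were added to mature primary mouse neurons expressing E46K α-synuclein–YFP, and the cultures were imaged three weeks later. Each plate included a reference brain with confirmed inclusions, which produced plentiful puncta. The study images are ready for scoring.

Rejecting these images because the reporter lacks A53T would discard usable data. That extra mutation helps in rapidly dividing cells such as HEK293T, where slow aggregates may be diluted away and an E46K-only reporter can miss them. Mature neurons do not divide, and the reference brain shows that these cultures detect tissue-derived seeds. We will therefore keep the matched reporter and score the images as usual. Total aggregate fluorescence will be divided by neuron count, averaged for each donor mouse, and compared between the fibril and buffer groups.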